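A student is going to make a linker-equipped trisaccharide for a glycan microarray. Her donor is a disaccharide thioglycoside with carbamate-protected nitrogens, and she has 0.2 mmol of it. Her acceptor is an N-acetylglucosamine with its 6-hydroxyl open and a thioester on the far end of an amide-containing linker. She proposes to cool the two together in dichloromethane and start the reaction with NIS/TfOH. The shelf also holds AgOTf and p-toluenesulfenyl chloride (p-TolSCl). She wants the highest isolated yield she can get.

**Question 1. What should she expect from her proposal, and would the other promoter help?**

She should expect little trisaccharide. Although the linker is far from the reacting hydroxyl and looks harmless, this pair couples poorly when promoter is added to the mixture. That holds for p-TolSCl/AgOTf as well as NIS/TfOH, so merely swapping bottles will not help.

**Question 2. What should she do at the bench?**

She should preactivate the donor with p-TolSCl/AgOTf, which gives a yield near 70%.

She begins with the donor alone in dry dichloromethane (2 mL), stirring it over freshly activated 4 Å sieves (100 mg) for half an hour at room temperature. After cooling to −78 °C, she adds AgOTf (0.6 mmol) in equal parts ether and dichloromethane (0.5 mL), keeping it off the glass. Five minutes later she adds p-TolSCl (0.2 mmol) by microsyringe, and the yellow should fade almost at once.

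Now comes the decisive part. She waits for the donor spot to vanish on TLC, normally within ten minutes. Only then does she trickle the acceptor (0.18 mmol) in dichloromethane (0.5 mL) down the wall. She warms the flask to −20 °C across an hour, quenches with diisopropylethylamine (100 µL) when no acceptor remains, and filters through Celite.

**Question 3. Would it be just as good to keep her original order and install the sulfur after coupling?**

No. That redesign assumes that the promoter attacks the thioester, which is only a possibility. If the acetamide or the linker amide is interfering instead, she could rebuild the acceptor and face the same difficulty. Preactivation works with the compound she already has, so she should keep that acceptor and add it after the donor has been consumed.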